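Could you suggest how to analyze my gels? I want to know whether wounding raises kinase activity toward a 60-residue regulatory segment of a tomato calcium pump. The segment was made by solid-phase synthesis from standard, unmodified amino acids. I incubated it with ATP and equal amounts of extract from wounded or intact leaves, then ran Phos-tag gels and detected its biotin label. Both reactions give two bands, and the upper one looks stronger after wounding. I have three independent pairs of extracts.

You can compare the shifted fractions directly. An endpoint becomes misleading when the substrate enters the reaction with phosphate already attached, as can happen with protein expressed in E. coli. Your segment was assembled chemically from unmodified residues, so it never met a host kinase. It needs no phosphatase pretreatment or repurification.

1. Use an unsaturated image with each wounded sample and its intact partner on the same gel.
2. Subtract local background, then calculate upper/(upper + lower) for every lane.
3. Subtract the intact value from the wounded value within each pair, and report all three differences with their mean.
4. Check on an ordinary gel that loading is even and the segment has not been degraded.
5. Keep the routine no-extract and time-zero controls, and confirm that phosphatase removes the upper band from a finished reaction.

A consistently positive difference means that extracts from wounded leaves produce more net phosphorylation of this segment. Word the conclusion that way, since either greater kinase activity or weaker phosphatase activity could be responsible.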